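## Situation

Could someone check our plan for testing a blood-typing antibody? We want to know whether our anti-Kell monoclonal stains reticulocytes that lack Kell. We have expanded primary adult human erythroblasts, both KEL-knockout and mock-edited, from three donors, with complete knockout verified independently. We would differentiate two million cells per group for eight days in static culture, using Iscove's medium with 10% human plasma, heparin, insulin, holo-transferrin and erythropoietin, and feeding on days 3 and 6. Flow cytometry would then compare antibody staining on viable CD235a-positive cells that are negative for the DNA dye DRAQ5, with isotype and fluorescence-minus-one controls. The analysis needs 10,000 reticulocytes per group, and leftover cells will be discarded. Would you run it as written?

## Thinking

The result you need is whether knockout reticulocytes stain above background while mock-edited ones stain clearly, so I looked for anything that could supply false Kell antigen, hide the real antigen or put the wrong cells in your gate.

Human plasma is the first candidate. Some blood group antigens, such as Lewis, are picked up from plasma, but Kell is known to be a transmembrane protein made by the cell, so knockouts should not acquire it that way. Plasma could occasionally contain antibodies that mask Kell or attack the cells. That is uncommon with ordinary screened culture plasma, apart from the routine matter of ABO compatibility, and it would show up as poor staining or survival in your mock group. Heparin could affect charge-based binding, but little should remain after normal staining washes.

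Next comes the gate. Extruded nuclei carry a rim of CD235a-positive membrane, but DRAQ5 excludes them along with erythroblasts. The dye can weakly label reticulocyte RNA, though nuclei are far brighter, and your fluorescence-minus-one control accounts for its spillover into the antibody channel. Mature donor red cells would also pass this gate, but appreciable carryover is unlikely after erythroblast expansion and another eight days of culture. Leftover Kell protein from before editing is similarly unlikely to matter after expansion and a verified complete knockout.

Could static culture give you too few reticulocytes? Enucleation will be incomplete, but your medium is a conventional one for adult erythroblasts, and Kell is not known to be needed for it, since people lacking Kell make red cells. Even with no further growth, 10% enucleation and half the cells lost, you would have 100,000 reticulocytes per group, ten times your requirement. As you are discarding the remainder, improving yield or purifying them would gain you nothing.

None of these possibilities holds up as a reason to alter the experiment, and your donor-matched knockout and mock cells give a direct test of specificity. I am quite confident in the plan and would run it as written.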